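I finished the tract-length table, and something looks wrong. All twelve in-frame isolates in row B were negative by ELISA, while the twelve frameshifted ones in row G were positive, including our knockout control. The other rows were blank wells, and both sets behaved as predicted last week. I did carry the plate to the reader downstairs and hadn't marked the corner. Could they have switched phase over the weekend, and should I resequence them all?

The plate almost certainly went into the reader rotated by 180 degrees, so I wouldn't resequence. Turning a 96-well plate around swaps rows B and G exactly, and the blank rows land on other blank rows, so nothing else looks wrong. Your knockout is the giveaway, because it can't switch back on. Phase variation also wouldn't flip 24 cultures in opposite directions over one weekend.

The rotation reverses the columns too, so the reading reported as B1 belongs to G12, B2 to G11, and so on. Simply swapping the row labels would give the right positives and negatives but assign the values to the wrong isolates.

Here is how I'd confirm it:

- If you still have the plate, find the moulded A1 and see which row is coloured. Colour in the true row B confirms a reading error. Reread it the right way round, though faded or overdeveloped wells will only give a qualitative answer.
- If the colour really is in row G, the plate was probably backwards during loading, or the two sets were swapped. Check the source plate or tubes against your map.
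- If the plate is gone, reverse the data in both directions and compare individual values with last week's. Matching strong and weak positives would support rotation. Check that the raw export agrees with your spreadsheet as well.

If the plate confirms the rotation, keep the original file, save a corrected copy with a note, and carry on with your table. Otherwise, repeat the ELISA from the same cultures before using the numbers. Only an isolate that still disagrees with its tract length on a correctly oriented plate is worth resequencing, and if the knockout stays positive, check its identity by PCR first.

Next time, mark the A1 corner before loading and put a lone positive control in A1, leaving H12 blank. Any rotation will then be obvious from the readout itself.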